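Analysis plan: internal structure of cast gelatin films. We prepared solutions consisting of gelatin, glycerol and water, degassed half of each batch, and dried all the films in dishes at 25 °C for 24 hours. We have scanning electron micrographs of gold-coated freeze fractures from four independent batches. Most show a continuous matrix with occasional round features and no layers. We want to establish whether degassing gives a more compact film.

Compactness will be assessed directly from the existing micrographs.

Fracture images can mislead when a film is cast from a wax emulsion. They mainly record relief, so wax that has collected at either face may look continuous with the protein. Such films need lipid-stained optical sections and checks of both surfaces. Our formulation contains no lipid that could segregate, and cavities are features of relief, which electron microscopy shows well. Staining is therefore unnecessary.

1. We will code the images so that the analyst does not know which films were degassed.
2. At a common magnification, we will outline round cavities in fields covering the whole thickness, excluding obvious fracture damage.
3. We will divide the total cavity area by the film area examined and average these fractions for each treatment within each batch.
4. We will report the mean paired difference and its confidence interval, treating the batch as the replicate.

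Films with a continuous matrix and few cavities will be described as compact at the resolution examined.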